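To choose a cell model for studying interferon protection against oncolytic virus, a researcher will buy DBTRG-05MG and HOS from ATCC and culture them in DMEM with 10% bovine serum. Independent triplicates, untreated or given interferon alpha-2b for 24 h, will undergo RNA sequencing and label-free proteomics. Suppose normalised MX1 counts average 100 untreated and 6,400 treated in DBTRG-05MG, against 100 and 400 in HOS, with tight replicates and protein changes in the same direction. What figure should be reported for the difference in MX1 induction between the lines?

Normalised RNA-seq counts track a transcript's relative abundance after correcting for sequencing depth. Induction is the treated value divided by the untreated value within a line, and the difference in induction between lines is the ratio of those two fold changes. MX1 is a useful readout because type I interferon drives it strongly and fairly specifically.

In DBTRG-05MG, MX1 rises from 100 to 6,400, which is 64-fold, or 6 log2 units. In HOS it rises from 100 to 400, which is 4-fold, or 2 log2 units. Dividing 64 by 4 gives 16. The baselines are equal and well above the range where a few stray reads would distort the ratios. Tight replicates support the estimate, and the protein changes support its direction.

Mislabelled or overgrown stocks would attach these responses to the wrong cells, but that mainly arises with cultures passed between laboratories or maintained for a long time. These will be bought directly from ATCC, which authenticates its human lines, and nothing here suggests a mix-up.

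Report that **MX1 mRNA induction is 16-fold greater in DBTRG-05MG than in HOS (64-fold versus 4-fold, a log2 difference of 4)** after 24 h of interferon alpha-2b. The confidence interval should come from the line-by-treatment interaction in the count model. By this measure, DBTRG-05MG is the stronger responder and the natural candidate for studying interferon protection.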